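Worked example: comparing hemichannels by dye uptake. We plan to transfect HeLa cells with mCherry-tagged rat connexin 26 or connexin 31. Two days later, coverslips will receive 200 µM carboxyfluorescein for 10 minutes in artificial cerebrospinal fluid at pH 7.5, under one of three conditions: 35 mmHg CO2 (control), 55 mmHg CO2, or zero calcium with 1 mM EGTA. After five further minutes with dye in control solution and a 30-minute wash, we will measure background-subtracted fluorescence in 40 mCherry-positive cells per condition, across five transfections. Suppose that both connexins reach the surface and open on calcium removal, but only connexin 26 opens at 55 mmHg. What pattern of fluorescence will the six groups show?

I start with what the dye records. Carboxyfluorescein is charged and crosses intact membranes poorly at pH 7.5, so it enters mainly through open large pores. The five minutes in control solution let hemichannels close while dye is still outside, trapping it for the wash. Final brightness should therefore reflect opening during the test period.

My main question is whether HeLa cells' own channels could admit dye when CO2 rises or calcium is removed. To obscure the pattern, that uptake would have to rival uptake through an overexpressed connexin. HeLa cells express very little connexin and normally load poorly over such short exposures, so I expect only a small baseline. The comparison also checks itself: a native CO2 response would brighten the connexin 31 cells too. For zero calcium, I can look at mCherry-negative cells on the same coverslips.

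I also wonder whether the dye could escape during the 30-minute wash. It would have to drain almost completely to erase the differences, but with calcium restored and CO2 at control levels, the channels are mostly shut. Some loss is likely, and it should leave loaded cells clearly brighter than controls.

So I expect three bright groups and three dim ones. Connexin 26 cells will be dim at 35 mmHg, bright at 55 mmHg and bright in zero calcium. Connexin 31 cells will be dim at 35 mmHg, similarly dim at 55 mmHg and bright in zero calcium. The bright groups need not match, since expression, permeability and the extent of opening can differ. The zero-calcium loading shows that connexin 31 forms working, dye-permeable hemichannels, so I would read its lack of loading at 55 mmHg as insensitivity to that CO2 rise.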